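**Assigning probe bands**

It is easy to mistake a glowing reporter in rodent malaria parasites for proof that a test domain activates genes. The domain is fused to the DNA-binding protein TetR, which can drive expression alone, by an unknown mechanism. The switch-off drug removes both from DNA together.

In marrow cultures, mast cells bind antibodies indiscriminately, probably through their granules. Leaving antibodies out of the control makes this staining look like lineage identity. Each comparison discards a whole reagent to test one property.

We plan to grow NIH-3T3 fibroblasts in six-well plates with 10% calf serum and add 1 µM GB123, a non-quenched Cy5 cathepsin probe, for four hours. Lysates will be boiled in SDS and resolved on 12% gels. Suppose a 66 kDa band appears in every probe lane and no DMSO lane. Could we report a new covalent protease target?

Here too the control lacks everything, so effects of the supporting structure will be attributed to the functional group. Dye and scaffold match TetR or the antibody's body, while the warhead matches the domain or antigen-binding site. We risk reporting a nonexistent target.

Boiling offers no assurance. Non-quenched Cy5 cathepsin probes label serum albumin without their warhead, and the signal survives SDS-PAGE for reasons not established. Expect it strongly near 66 kDa with both GB123 and its inactive amide GB125, but weakly with quenched GB119. Unlike the parallels, this assay needs two controls, testing the warhead and protease activity separately.

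1. Pretreat for one hour with 50 µM JPM-OEt inhibitor or 0.1% DMSO.
2. Add 1 µM GB123 or GB125 to each condition for four hours.
3. Scan the whole gel.
4. Score only bands suppressed by inhibitor and absent with GB125, expected around 24–35 kDa.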